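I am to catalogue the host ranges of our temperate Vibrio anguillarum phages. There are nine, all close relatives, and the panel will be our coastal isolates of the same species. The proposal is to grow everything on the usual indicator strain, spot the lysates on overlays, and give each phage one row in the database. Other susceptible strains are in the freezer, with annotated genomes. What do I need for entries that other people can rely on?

One row per phage won't do. With phages of this kind, the strain that produces a stock can shift its spot range severalfold, so I could list a phage as narrow when another preparation would inhibit much of the panel. Our annotations offer no shortcut, since stocks can differ even when their hosts match in restriction-modification genes and orphan methylases.

The step that matters most comes first. I'll plaque-purify each phage, then grow it on both the indicator and a second susceptible strain. That makes eighteen stocks, to be kept apart throughout.

Next I'll adjust them all to 10^8 PFU/mL, so that dose doesn't confuse the comparison. Each lawn gets 0.3 mL of culture in 4 mL of 0.4% marine broth top agar. I'll spot 10 μL of each stock on three lawns per isolate and mark the zones clear, turbid or absent.

A strong spot can stop growth without the phage multiplying, so I also need dilution series and uninfected lysates of the producer strains. Zones that never break up into plaques go down as inhibition. Where an uninfected lysate leaves a zone too, that spot alone earns the phage no credit.

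If two stocks of one phage disagree, I'll sequence both to look for mutations or a contaminating phage. To exclude soluble inhibitors, I'll band them in a 1.3–1.6 g/mL CsCl gradient at 100,000 × g and 4 °C for 24 hours, adjust to 10^9 PFU/mL and spot again. A gap can persist through all of this, and would probably reflect something non-genetic that the particles acquire from their host. I'll then pass each stock through the opposite strain and see whether the patterns trade places.

I'm setting up the database with eighteen rows, a column for propagation host, and separate fields for inhibition and plaquing.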